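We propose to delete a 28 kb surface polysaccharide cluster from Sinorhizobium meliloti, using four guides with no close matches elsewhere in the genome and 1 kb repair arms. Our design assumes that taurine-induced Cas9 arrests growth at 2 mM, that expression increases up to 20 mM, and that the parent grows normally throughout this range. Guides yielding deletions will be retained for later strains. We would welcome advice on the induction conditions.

Most reviewers would ask about off-target cutting, but the absence of close matches makes that a minor concern. Mine is that candidates of unequal strength will be kept or dropped at whatever input you choose. If it is low, those with higher requirements will be indistinguishable from those that cannot work. The membrane-linking complex CORVET illustrates this: it seems inactive on vesicles designed for a less exacting relative, partly because it needs much more of a particular lipid.

The tempting choice here is prolonged induction just below 2 mM. That leaves most of the promoter's range unused, and could cost you serviceable guides. In Myxococcus xanthus, growth arrest does not mark the highest useful dose. Cells recover from one generation at several times that level, and guides that otherwise give nothing can produce deletions, probably because Cas9 is no longer so scarce. The evidence is thin, and its extension to your organism is a suspicion.

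Please therefore add a pilot. Grow without taurine, wash, expose for one doubling to 5, 10 or 15 mM, and plate without inducer. Include uninduced and prolonged 1 mM controls, and record both survival and deletions confirmed from outside the repair arms. Choose the highest frequency that leaves enough colonies, and reject no guide until about 300 have been screened under that condition.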